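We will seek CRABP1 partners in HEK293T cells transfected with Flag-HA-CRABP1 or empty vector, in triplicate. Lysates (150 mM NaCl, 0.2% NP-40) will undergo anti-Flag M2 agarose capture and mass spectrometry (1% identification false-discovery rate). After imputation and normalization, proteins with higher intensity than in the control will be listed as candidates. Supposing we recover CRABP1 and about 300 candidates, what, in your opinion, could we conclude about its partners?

Let's follow a protein that has no interest in CRABP1. It leaves the cell in a mild lysate, sticks to agarose or the M2 antibody, partly survives washing and is correctly identified. The 1% false-discovery rate covers that identification and says nothing about binding to our bait.

The same protein turns up in the empty-vector sample, so we might expect it to cancel. But its two measured intensities will never be exactly equal, and our rule accepts any excess. It has roughly even odds of passing, even after averaging triplicates. About 600 background proteins, an ordinary number for a single Flag capture, could therefore supply all 300 candidates. If it goes undetected in the control, imputing a low value can make its enrichment look large, and normalization can shift many such proteins together. The control also lacks an overexpressed tagged protein, so tag binders and chaperones may be reproducibly enriched.

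Now let's follow a real partner. It must stay bound through dilution and washing, so weak or retinoic-acid-dependent partners may leave in the flow-through. One that survives could also be attached through another protein. These effects limit what absence and presence mean, but the selection rule is the much larger problem, because it can produce the entire list with no partners at all.

We could conclude that CRABP1 was expressed and captured. The 300 candidates are probably mostly background, possibly with real partners among them, and neither their number nor their pathway enrichment describes CRABP1's interactions. We should reanalyse them for substantial enrichment with a false-discovery threshold on the bait-versus-control comparison, require measured values across bait replicates, and check how many proteins pass with the comparison reversed. We would then test the survivors against an unrelated Flag-HA protein and by reciprocal or endogenous co-immunoprecipitation.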